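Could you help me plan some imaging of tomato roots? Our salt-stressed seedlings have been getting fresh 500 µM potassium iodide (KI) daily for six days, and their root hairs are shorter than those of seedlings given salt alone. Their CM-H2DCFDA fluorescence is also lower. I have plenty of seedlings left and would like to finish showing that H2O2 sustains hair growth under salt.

Find out what happened to superoxide before drawing that conclusion. Days of KI can rebalance reactive oxygen species: mature Arabidopsis petals lose H2O2 signal but gain superoxide signal with dihydroethidium (DHE). In Arabidopsis roots that overproduce oxidants, however, KI can reduce superoxide staining. Reports differ between labs, so test your own roots without assuming a direction.

1. Repeat your schedule with salt alone, salt plus KI, and salt plus the superoxide scavenger n-propyl gallate. Petals take 5 mM, but check what roots tolerate.
2. Stain half of each group with CM-H2DCFDA as before. Give the others 40 µM DHE for 30 minutes in 50 mM phosphate buffer, pH 7.4.
3. Image DHE with 514 nm excitation and 520–600 nm collection. Preview KI roots first, then fix the gain on whichever group is brightest.
4. In matching root zones, subtract background and divide treated intensity by the salt-only value for each dye.

Propyl gallate should reduce DHE fluorescence. If KI moves it either way, report both changes, since either might shorten the hairs.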